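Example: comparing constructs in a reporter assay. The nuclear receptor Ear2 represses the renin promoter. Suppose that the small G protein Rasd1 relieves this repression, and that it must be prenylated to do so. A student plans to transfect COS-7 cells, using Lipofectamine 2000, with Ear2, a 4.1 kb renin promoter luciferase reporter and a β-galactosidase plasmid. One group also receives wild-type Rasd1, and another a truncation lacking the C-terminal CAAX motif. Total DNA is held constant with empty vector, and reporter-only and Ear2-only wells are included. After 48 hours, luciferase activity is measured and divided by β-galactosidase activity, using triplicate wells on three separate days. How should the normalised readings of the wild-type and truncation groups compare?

The signal begins with plasmids entering the same cells, which co-transfection largely ensures. Wild-type Rasd1 is then made and prenylated by the COS-7 machinery, while the truncation lacks the acceptor cysteine and stays unmodified. Only the wild type can relieve Ear2 repression, yielding more luciferase transcript and enzyme.

The truncation could be degraded or poorly expressed. Removing a short terminal motif usually leaves the G protein fold intact, however, and less of an already inactive protein would give the same reading. An immunoblot would help attribute the result to prenylation, but the prediction does not depend on it.

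At lysis, both reporter enzymes pass into the same soluble extract, so incomplete recovery largely cancels. Rasd1 could alter the promoter driving β-galactosidase, but it would have to raise that signal as much as the renin signal to hide the effect. Nothing here suggests this, and the raw readings would show it.

The wild-type group should therefore give higher normalised luciferase activity, rising from the Ear2-only level towards the reporter-only level. The truncation group should stay near the repressed Ear2-only level. The size of the gap depends on how strongly Ear2 represses and how completely Rasd1 relieves it.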